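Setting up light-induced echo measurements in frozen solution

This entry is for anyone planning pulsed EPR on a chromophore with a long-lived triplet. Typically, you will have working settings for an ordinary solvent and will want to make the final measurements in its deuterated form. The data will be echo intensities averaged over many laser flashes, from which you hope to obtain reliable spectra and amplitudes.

1. Compare your flash interval with the lifetime in the protonated form of the same solvent at the same temperature. If the interval is about ten lifetimes or more, keep it, since even a doubled lifetime would fit. Otherwise, continue below. Deuterating the glass may prolong a triplet even when the chromophore contains no hydrogen. Y3N@C80 appears to gain about a third in toluene at 20 K, enough to double the surviving fraction at a spacing of three lifetimes. The effect isn't established in other systems, so measure instead of applying a correction factor.

2. Cool the actual deuterated sample to its working temperature. Using this tube matters most, because its residual oxygen and freezing history may also influence the lifetime.

3. Record echo intensity as a function of time after the flash, spanning about five expected lifetimes. A shorter window defines the tail poorly.

4. Fit the decay to obtain the lifetime τ, allowing for spin–lattice relaxation, which also changes the echo. For yttrium and scandium nitride C80 fullerenes in cold deuterated toluene, relaxation is much the faster process, so fit it separately and use the slow component.

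5. Halve the repetition rate and measure again. Continue until a further halving alters neither τ nor the signal per shot. This shows that triplets from earlier flashes are no longer biasing the measurement.

6. Log τ with the temperature, matrix and isotopic composition, so that others know where it applies. If you intend to attribute a change to deuteration, prepare at least two samples in each solvent, degassed and frozen identically, and require a difference clearly beyond the scatter between duplicates. Setting the laser needs no such comparison.

7. Convert τ to a maximum rate, f = 1/(5τ). Five lifetimes leave less than 1% of the triplets to meet the next flash. Acquire your data at this rate or slower.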